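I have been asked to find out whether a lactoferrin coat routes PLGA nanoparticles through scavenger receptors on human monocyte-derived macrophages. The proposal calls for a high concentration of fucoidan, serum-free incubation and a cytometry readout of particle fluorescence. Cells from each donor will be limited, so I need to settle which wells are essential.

Fucoidan can raise particle uptake as well as block it. High doses do so for bare PEG-b-PPS polymersomes in serum-free RAW 264.7 cells, for unknown reasons. Whether PLGA and human cells behave likewise is open, so coated wells alone will not do. I need the bare response too. If bare uptake climbs, a coated decrease supports a coating-dependent route, whereas a flat or higher coated signal cannot exclude receptors. For every donor, I will run bare and coated particles, each with vehicle and the same fucoidan dose.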